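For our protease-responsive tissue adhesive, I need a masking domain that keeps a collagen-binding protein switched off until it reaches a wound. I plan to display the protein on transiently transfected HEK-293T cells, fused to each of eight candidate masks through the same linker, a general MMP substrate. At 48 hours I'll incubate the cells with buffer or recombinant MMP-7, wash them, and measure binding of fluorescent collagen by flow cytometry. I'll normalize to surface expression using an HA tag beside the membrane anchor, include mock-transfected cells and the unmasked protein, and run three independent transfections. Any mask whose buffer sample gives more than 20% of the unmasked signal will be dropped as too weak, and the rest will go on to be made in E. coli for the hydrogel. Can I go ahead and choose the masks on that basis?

Your buffer sample only measures mask strength if the mask is still attached when the collagen arrives. By then, the protein has passed through the secretory pathway and sat on living cells, probably in serum, for up to two days. HEK-293T cells have surface proteases of their own, including ADAM10 and ADAM17, which can cut many general MMP substrates, although results differ between labs on how much these cells cleave such linkers. Some of your linker could therefore be cleaved before you add anything, with the freed mask drifting into the medium and leaving an active collagen binder behind.

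Would your controls catch that? The mock cells account for collagen sticking to the cells themselves, and HA accounts for differences in expression, so neither of those worries me. But HA sits beside the anchor and stays there whether or not the mask has gone. Three transfections would simply reproduce the same cleavage. Even a clear rise with MMP-7 wouldn't settle it, because a partly cleaved population would still respond.

Suppose a perfect mask were lost from a quarter of the molecules. It could give about 25% of the unmasked signal and be dropped, although it might work beautifully when made in E. coli, away from those proteases. Sharing a linker doesn't guarantee a fair ranking either, since each mask may expose it differently. You could even end up favoring masks that shelter the linker, and those might open poorly in a wound.

I can't tell how much cleavage you will get, but I think it is quite likely to matter at a 20% cutoff. Adding a protease inhibitor during the final incubation would come too late, and adding one throughout culture would leave you unsure whether it had blocked everything.

So don't choose on the buffer signal as planned. Make a partner for each of the eight constructs with a noncleavable linker of the same length and similar flexibility, and apply your cutoff to that version. A mask that is quiet there but leaky with the original linker was probably being cut off, and should stay in. Then take forward those that pass and whose cleavable version binds collagen well after MMP-7.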